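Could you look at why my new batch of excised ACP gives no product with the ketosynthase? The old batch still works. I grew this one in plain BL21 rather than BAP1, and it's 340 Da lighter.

Your new batch is almost certainly apo-ACP. The missing 340 Da matches the phosphopantetheine arm, which carries the substrate. BAP1 supplies Sfp to attach it, whereas plain BL21 often modifies foreign ACPs poorly.

You can rescue the protein you have:

- Incubate 100 µM ACP with 2 to 5 µM Sfp and 0.5 mM CoA in 50 mM HEPES, pH 7.5, with 10 mM magnesium chloride and 1 mM TCEP, for 1 to 2 hours at 25 to 30 °C. Remove any EDTA first.
- Confirm the 340 Da gain by intact MS. If apo protein remains, add fresh Sfp and CoA and leave it longer.
- Remove Sfp and CoA by size exclusion, since leftover CoA can interfere with acyltransferase loading, then assay alongside the old batch.

If you normally use preloaded ACP, substitute the appropriate acyl-CoA or malonyl-CoA, and Sfp will install the arm and substrate together. Work near pH 7 without DTT to preserve the thioester.

If you have no Sfp, express it again in BAP1 or cotransform BL21 with an sfp plasmid. Keep a little of the apo batch either way, as it makes an ideal negative control.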